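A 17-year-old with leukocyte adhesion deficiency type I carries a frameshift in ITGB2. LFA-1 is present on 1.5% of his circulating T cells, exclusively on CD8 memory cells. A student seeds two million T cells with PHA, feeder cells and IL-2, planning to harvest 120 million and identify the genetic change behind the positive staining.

Question 1. How many positive cells should the student expect at harvest?

Expect about the 30,000 seeded, or fewer. Such revertants can fail to divide with PHA or CD3/CD28, whereas deficient cells multiply normally. Their final share is fR / (fR + (1 − f)D). With starting fraction f = 0.015, revertant expansion R = 1 and deficient expansion D ≈ 61, that is 0.025%. Routine sequencing would show only the inherited defect.

Question 2. Would sorting before culture solve this?

Probably not, because removing competitors does not restore the ability to divide. Since the behavior is documented in few patients, the student should check with a small division-dye assay and counts, gating positives and negatives separately and including healthy CD8 memory cells.

Question 3. How should the change be identified?

The student should sort positive and negative cells from uncultured blood and sequence them immediately, seeking either the normal sequence or a second change that restores the frame. Any spare uncultured positives should go to small functional assays.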